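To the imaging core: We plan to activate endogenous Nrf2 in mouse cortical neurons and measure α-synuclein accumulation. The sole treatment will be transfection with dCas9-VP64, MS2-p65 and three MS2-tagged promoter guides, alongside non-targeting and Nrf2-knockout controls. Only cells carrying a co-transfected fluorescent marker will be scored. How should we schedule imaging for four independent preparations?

Low transfection efficiency won't dilute your signal, since you score only marked cells. Before booking, we also ask whether the means of activation could oppose the outcome, because that can bury a real effect. In de-repressed neurons, tBHQ can induce Nrf2 targets yet leave α-synuclein flat, perhaps through its own oxidative stress. Drug experiments therefore need a pilot comparing Jun at equal Nrf2 activation.

That concern requires a reactive compound, and you are adding none, so go straight to the experiment. Fix each preparation about four days after transfection, by which time this method lowers accumulation. Book one session per preparation, and image its controls in that session with identical settings.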